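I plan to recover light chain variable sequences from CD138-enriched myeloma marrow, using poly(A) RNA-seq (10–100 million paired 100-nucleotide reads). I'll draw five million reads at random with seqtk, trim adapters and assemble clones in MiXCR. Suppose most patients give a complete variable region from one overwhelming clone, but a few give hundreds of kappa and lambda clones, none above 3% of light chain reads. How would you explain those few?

My first thought is whether the subsampling could have lost the clone, but a random draw preserves proportions. Light chain transcripts make up a large share of plasma cell RNA, so five million reads should contain roughly hundreds of thousands of them. A dominant clone could not slip through.

Could sequencing errors or poor assembly have split one clone into hundreds? Those fragments would share a V gene and closely related junctions, and they would be all kappa or all lambda. A broad mixture of both means many independent rearrangements, which is what normal plasma cells provide. CD138 selection captures those as readily as malignant ones.

So why would the tumour be missing? The aspirate may have held few myeloma cells because of patchy disease, dilution with blood, low burden or previous treatment. Tumour cells can also lose surface CD138 during delayed processing and escape enrichment. More rarely, a myeloma makes little or no light chain transcript, leaving only the normal background visible. Marrow plasma cell percentage, post-sort flow cytometry and serum immunofixation with free light chains would help separate these cases. A known monoclonal light chain would point to a sampling or enrichment failure.

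I would record no myeloma sequence for these patients, since their top clone cannot be assigned to the tumour. Their light chain reads come from polyclonal plasma cells, most likely because the enriched samples contained too little myeloma.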